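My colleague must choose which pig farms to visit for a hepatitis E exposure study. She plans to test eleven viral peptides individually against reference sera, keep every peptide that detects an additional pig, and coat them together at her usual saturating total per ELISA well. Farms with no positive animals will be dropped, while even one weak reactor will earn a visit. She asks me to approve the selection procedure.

This could drop exposed farms. Combined peptides usually yield less signal than a serum's best one alone, turning some positives negative. Whether dilution or looser binding is responsible, she should combine just the strongest peptides. Outcomes are inconsistent across laboratories, so she needs about 15 positives, including weak and single-peptide reactors, plus negatives, tested both combined and separately. Detection must be identical, with each format assigned its own cutoff at matched specificity. I would approve choosing farms by separate wells until a mixture keeps the weak reactors and does so again on independent sera.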